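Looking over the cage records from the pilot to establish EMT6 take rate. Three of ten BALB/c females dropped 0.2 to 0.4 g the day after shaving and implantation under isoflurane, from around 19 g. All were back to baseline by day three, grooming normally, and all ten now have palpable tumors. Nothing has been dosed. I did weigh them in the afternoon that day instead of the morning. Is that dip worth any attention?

No, that dip is nothing to worry about. A loss of 0.2 to 0.4 g is only 1 to 2% of a 19 g mouse, well within normal daily variation. Mice eat mostly at night and tend to be lighter by afternoon, so your weighing time alone could explain it, and eating a little less after isoflurane and handling may have contributed. They recovered promptly and are grooming normally, and ten palpable tumors out of ten is the result you wanted.

Note the afternoon weighing in the record and carry on. For the main study, a few habits will keep the weights easy to interpret:

- Weigh at about the same time on the same balance, two or three times weekly, and daily when dosing begins.
- Take a fresh baseline just before the first dose, so that changes around implantation aren't attributed to treatment.
- Use your protocol's action limits, commonly closer monitoring at 10% loss and an endpoint at 15 to 20%. A continuing decline, hunching or a rough coat deserves attention regardless.

Meanwhile, keep measuring the pilot tumors two or three times a week. The time they take to reach 50 to 100 mm³, and the spread at that point, will tell you when to randomize and how many spare mice to implant.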